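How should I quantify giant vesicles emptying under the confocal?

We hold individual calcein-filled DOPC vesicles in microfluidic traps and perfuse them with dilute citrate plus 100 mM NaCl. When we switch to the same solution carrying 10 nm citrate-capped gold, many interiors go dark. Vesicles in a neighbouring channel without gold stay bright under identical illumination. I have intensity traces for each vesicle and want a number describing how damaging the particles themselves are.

You need two more channels first: sucrose medium with gold and sucrose medium without it. Your present control covers bleaching, flow and saline alone, but every vesicle that met gold also met salt. Citrate gold can permeabilise phosphocholine bilayers in 100 mM NaCl while attaching with hardly any leakage in low salt. Watching single vesicles does not separate those contributions.

Split one preparation among the four conditions. Keep buffer, pH, flow, gold exposure and illumination constant, and match both media to the measured internal osmolarity. Subtract background and divide each vesicle's intensity by its starting value to obtain R. Percentage loss is then 100 × (1 − R/Rcontrol), where Rcontrol is the gold-free average in that medium at the same time.

Emptying confined to saline should be called salt-dependent. Emptying in both media means added salt is unnecessary. Test for sucrose protection by omitting both osmolytes, with its own blank, bearing in mind that giant vesicles may burst.

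The evidence comes from much smaller vesicles, so let your own comparison decide, and assess binding and aggregation separately in each medium.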